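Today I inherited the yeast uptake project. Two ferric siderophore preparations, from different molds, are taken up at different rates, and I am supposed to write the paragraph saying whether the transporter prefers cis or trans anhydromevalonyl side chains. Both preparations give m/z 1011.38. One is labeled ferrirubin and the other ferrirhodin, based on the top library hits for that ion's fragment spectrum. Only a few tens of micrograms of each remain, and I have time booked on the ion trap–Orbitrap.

My conclusion depends entirely on those labels, and they came from fragmenting iron complexes. The two complexes give similar spectra, so the library ranking could easily be backward, which would reverse the preference I report. I have too little for NMR, but I need not degrade anything. Once the iron is gone, the isomers break apart differently.

I will start with part of each preparation, since the removal conditions were developed for milligram amounts. The aqueous sample gets excess 8-hydroxyquinoline for 30 minutes at 60 °C, followed by five chloroform extractions. I keep the water layer and desalt it on C18.

On positive-mode infusion, I should see the mass drop by 52.91 Da to m/z 958.47. I must select that protonated ion and avoid metal adducts. I will fragment it in the trap at roughly 35% normalized collision energy, then move the energy up and down to see whether the pattern holds.

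For trans, I want a strong 828.399, probably over half the height of the base peak. That is the ring losing an internal hydroxyornithine while all three acyl groups stay behind. The spectrum should be busy, with acylhydroxyornithine loss at 716.35 and smaller losses involving serine at 759.39 and 629.31. For cis, I expect mostly a ladder at 846.42, 734.37 and 622.32, as the acyl groups leave in steps of 112.052 Da.

I could still be fooled at 828, because cis gives a little 828.410 by losing an acyl group and water. I will acquire near 100,000 resolving power and distinguish 130.074 from 130.063 by subtracting from the precursor, which is more forgiving of calibration error.

Only then will I match uptake rates to geometry, described as assigned by MS/MS. The rule has a narrow basis and is untested on mixed cis/trans molecules, so an in-between spectrum means getting standards. If both preparations show the same geometry, the uptake difference needs another explanation.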